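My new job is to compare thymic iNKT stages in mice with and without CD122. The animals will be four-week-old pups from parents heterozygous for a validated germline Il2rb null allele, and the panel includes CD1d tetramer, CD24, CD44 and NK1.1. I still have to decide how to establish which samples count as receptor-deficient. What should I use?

Autoimmunity is the usual objection to these mice, but four weeks is within the window that limits it. What gives me pause is applying one label to every cell at every stage. If a removal reaches some cells late or never, they carry on normally and the effect is understated. That is probably why PLZF-Cre Il2rb mice have normal iNKT populations: deletion is slow and partial, and receptor lingers. With them, I'd have to follow protein loss through each stage.

But that requires cells to start with a working gene. My homozygous pups will inherit two null copies. There is no excision to escape, and no thymocyte will ever have made the receptor.

Ordinary genotyping is therefore enough. I'll run PCR on ear biopsies, pair homozygous nulls with wild-type littermates, and compare absolute iNKT numbers at stages 0 to 3.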